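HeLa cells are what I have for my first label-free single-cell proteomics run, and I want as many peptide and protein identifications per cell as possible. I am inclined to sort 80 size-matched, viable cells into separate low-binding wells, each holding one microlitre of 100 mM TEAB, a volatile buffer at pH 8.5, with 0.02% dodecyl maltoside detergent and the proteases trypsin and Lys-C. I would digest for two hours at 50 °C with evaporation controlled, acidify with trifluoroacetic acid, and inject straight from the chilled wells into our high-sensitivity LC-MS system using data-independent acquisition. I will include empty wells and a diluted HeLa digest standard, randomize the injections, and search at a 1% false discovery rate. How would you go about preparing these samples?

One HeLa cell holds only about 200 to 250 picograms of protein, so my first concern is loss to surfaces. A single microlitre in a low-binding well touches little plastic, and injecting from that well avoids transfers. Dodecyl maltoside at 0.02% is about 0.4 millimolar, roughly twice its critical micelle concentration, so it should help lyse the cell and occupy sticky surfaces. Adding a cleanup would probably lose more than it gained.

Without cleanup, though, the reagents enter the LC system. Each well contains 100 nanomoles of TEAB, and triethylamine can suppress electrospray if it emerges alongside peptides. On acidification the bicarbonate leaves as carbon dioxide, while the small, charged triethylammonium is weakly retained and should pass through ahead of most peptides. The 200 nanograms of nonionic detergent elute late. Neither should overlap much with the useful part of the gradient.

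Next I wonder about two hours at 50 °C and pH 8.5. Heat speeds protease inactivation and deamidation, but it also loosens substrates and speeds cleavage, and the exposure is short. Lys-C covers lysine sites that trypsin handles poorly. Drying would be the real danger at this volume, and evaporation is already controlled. Those warm, alkaline conditions also favour thiol oxidation, and nothing in the well reduces disulfides. If cysteine makes up two percent of residues, about a fifth of twelve-residue peptides contain one, which is a lot to forfeit when identifications are the goal. DTT could go into the master mix without another transfer. Would it need an alkylating agent afterwards? Probably not, because disulfide formation proceeds through thiolate, which is scarce once the sample is acidified.

The actual payoff cannot be calculated from this recipe. The few measurements available suggest that DTT alone can bring back otherwise absent cysteine peptides and add some proteins, but the benefit does not appear everywhere.

I would keep your workflow and controls, include fresh 1 mM DTT, omit alkylation, and hold the finished digests cold at about pH 2. Make sure the search treats cysteine as unmodified. Since I consider the improvement likely but uncertain, leave DTT out of half the wells and compare cysteine peptides and total identifications without matching between runs.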